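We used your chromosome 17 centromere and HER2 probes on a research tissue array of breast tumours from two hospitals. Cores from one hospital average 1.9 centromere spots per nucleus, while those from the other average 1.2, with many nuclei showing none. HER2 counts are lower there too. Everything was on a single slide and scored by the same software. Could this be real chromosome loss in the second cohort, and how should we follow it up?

This is much more likely to be a difference in tissue handling than chromosome loss. True monosomy should leave one centromere spot in most nuclei, whereas many blank nuclei, with both probes reduced according to hospital, suggest failed detection. Sharing a slide does not remove differences between the original blocks.

The likeliest cause is longer fixation at the second hospital, leaving those cores underdigested by your pretreatment. Next is DNA damage from delayed fixation, unbuffered formalin or older blocks. The software may also be missing dim spots, or larger nuclei may be losing more signals to sectioning.

The quickest check is to count stromal cells and lymphocytes by eye in the existing images, about 50 per core in several cores from each hospital. If these normal cells also have low counts in the second cohort, the problem is technical. If you see spots that the software missed, adjust its thresholds and check that the z-stacks span the whole section. Ask both hospitals about fixative, fixation times and block age.

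Then run serial sections at your usual protease time and at about 1.5 and 2 times that. Cloudy, autofluorescent nuclei that gain spots were underdigested, and may also benefit from longer heat pretreatment. Hollow or ragged nuclei need less digestion. The cohorts may need separate slides with different conditions. If nothing restores the signal, suspect damaged DNA and try other blocks, or use HER2 immunohistochemistry, remembering that poor fixation affects that too.

Exclude cores whose normal cells fail, and do not trust their HER2 to centromere ratios, since the probes can drop out unequally. If normal cells count properly and only the tumour cells are low, loss becomes plausible. Confirm it by SNP array or shallow sequencing, because a centromere count alone does not establish loss of the whole chromosome.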